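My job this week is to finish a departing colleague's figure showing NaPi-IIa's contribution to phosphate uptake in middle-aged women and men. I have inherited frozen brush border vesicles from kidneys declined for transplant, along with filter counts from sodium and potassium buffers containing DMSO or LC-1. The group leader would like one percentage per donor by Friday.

What did LC-1 actually remove from these counts? It takes out NaPi-IIb and NaPi-IIc along with its advertised target, so the current bars show all of SLC34. Labeled as NaPi-IIa, they would probably stand 20–40 percentage points too tall. That range comes from limited human material, and donors may differ, so I can't just deduct a constant.

I'll repeat the assay with BAY-767 added as a separate, NaPi-IIa-selective treatment. Three treatments in two buffers, in triplicate, make eighteen tubes per donor. Each gets 1% DMSO and ten seconds of uptake at pH 7.4 and 25°C. Beforehand, I'll see whether both inhibitors level off between 1 nM and 100 µM, beyond which they won't dissolve.

Once the potassium backgrounds are subtracted, I'll have V for DMSO, S for BAY-767 and P for LC-1. Each stacked bar will show NaPi-IIa as 100 × (V − S)/V, unresolved NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 as 100 × P/V, with women and men plotted separately. I'll trust them only if neither compound disturbs sodium-dependent leucine uptake or sodium-independent phosphate uptake.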